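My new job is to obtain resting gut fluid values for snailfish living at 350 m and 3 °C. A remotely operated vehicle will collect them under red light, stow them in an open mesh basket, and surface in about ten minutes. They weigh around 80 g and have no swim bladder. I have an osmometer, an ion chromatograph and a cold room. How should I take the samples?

I keep returning to the trip up, during which the specimens are exposed to a strong flow. Anything hollow and unsealed may take on the liquid rushing past it, mostly at the inlet. Part of what I measure could then have been acquired in transit.

With a mesh basket, that liquid is seawater and the likely inlet is the mouth. I would get too much Na⁺ and Cl⁻ at the front of the intestine, too high an osmolality and too little Mg²⁺, and I might call the slope absorption.

Angled fish apparently take in seawater this way within eight minutes, even when they lack a bladder. I don't know that a basket does the same, so I'll sample some fish on deck as a capture-affected group and look for anterior fluid around 100 mOsm/kg above plasma. If the others survive well, they will supply my resting values. They go directly into aerated seawater at 3 °C, and I'll sample them from about day nine until the numbers stop changing, each after at least four days unfed and untouched.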